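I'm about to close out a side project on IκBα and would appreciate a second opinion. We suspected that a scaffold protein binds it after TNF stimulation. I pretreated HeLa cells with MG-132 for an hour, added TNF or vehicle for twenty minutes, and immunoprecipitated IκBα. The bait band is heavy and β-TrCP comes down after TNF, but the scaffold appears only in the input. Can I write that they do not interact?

So far you can say only that binding was undetected under proteasome inhibition. MG-132 can favor one partner while weakening another, so good IκBα and β-TrCP bands do not settle it. The precedent is narrow and involves a different bait, so check yours.

Sample the first few minutes of TNF treatment without inhibitor, blotting for bait and partners, and choose a point before IκBα vanishes. Scale up, then run vehicle and TNF with and without MG-132 together. Subtract background from the scaffold band and divide by precipitated IκBα before deciding.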